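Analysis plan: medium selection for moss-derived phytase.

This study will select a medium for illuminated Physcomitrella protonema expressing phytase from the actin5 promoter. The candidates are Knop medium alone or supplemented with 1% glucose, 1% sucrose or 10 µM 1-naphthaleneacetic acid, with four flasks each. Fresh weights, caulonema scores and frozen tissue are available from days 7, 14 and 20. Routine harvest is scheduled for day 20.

Sugar-free medium will be the default, with auxin adopted if it improves total yield. For each flask and date, we will multiply phytase per gram of fresh tissue by fresh weight, then compare each supplement with plain Knop through day 20.

Day 7 alone cannot justify sugar, which may erase most of the product in the following fortnight. Glucose is unlikely to repay that loss in growth. Caulonema scores will not affect rankings, since both yield-raising auxin and yield-lowering sugar increase them. Because support for these expectations is limited, the unsupplemented controls will verify them for phytase.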